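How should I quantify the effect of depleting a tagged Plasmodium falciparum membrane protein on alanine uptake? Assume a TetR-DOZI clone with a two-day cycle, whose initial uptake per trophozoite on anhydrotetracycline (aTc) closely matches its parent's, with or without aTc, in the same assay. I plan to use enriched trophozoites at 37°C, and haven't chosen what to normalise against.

Best answer: With a conditional line, the tempting denominator is a culture that has already been modified. Whenever a reference has lost some function beforehand, the treatment's apparent effect understates the total loss. Here that can happen despite good growth, probably because aTc doesn't fully restore translation, leaving two defective arms that look alike.

For that to distort your answer, the aTc arm must start below normal. Yours matches the parent in absolute uptake, so there is no hidden deficit to cancel, and the ordinary within-line comparison is valid.

Split the clone, wash aTc out of one half, and confirm depletion by blot. Measure initial uptake per cell at matched stages, then divide the withdrawn value by the aTc value. Report that ratio, with a confidence interval across independent experiments, as the fraction of normal uptake remaining after depletion.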